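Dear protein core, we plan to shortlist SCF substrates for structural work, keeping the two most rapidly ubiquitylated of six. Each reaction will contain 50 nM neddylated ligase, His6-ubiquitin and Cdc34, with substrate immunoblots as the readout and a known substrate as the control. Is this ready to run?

Your shortlist assumes that a tagged reactant behaves natively with six different partners. Extra residues can obstruct one pairing and spare another. In peptide engineering, a FLAG-tagged peptide accepted by one ring-forming enzyme can go uncyclised by a second, possibly because of the tag's charge.

Here ubiquitin carries the extra residues and the substrates vary, so your best candidate might miss the cut. Although evidence is limited to one SCF ligase, His6-ubiquitin can sharply reduce modification of one substrate without affecting another. Your control therefore can't vouch for the six.

Please substitute 75 µM untagged ubiquitin, sample at 0, 2, 5, 15, 45 and 90 minutes, and shortlist by the initial ligase-dependent loss of each unmodified band. Retest anything that scores weakly with tagged ubiquitin before dropping it.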